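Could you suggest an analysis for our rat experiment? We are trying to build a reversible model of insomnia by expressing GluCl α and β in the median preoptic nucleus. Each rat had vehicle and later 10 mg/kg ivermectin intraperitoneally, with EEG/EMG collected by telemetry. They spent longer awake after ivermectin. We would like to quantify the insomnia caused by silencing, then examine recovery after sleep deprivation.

Sleep recorded after ivermectin reflects the drug's own actions as well as any silencing. In mice, 10 mg/kg alone can add wakefulness at the expense of NREM and REM, so your result supports no conclusion about the nucleus yet. The mouse window looks narrow, with 5 mg/kg usable and 2.5 insufficient, but the evidence is sparse and rats need their own validation.

1. Prepare rats with identical surgery and only the β subunit, which is nonfunctional alone.
2. Collect 24 hours of baseline and at least 48 hours per candidate dose. Discard doses that alter any state, and require confidence intervals that rule out meaningful insomnia.
3. Verify electrophysiologically that an acceptable dose silences two-subunit cells on the second day.
4. Inject both groups with vehicle and later ivermectin at the same circadian time. Follow each injection for four days, splitting each day by lighting phase.
5. Subtract the controls' drug-minus-vehicle response from that of the two-subunit rats, and test group × treatment.
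6. Repeat the drug-only control under deprivation, because a dose that spares ordinary sleep could still change recovery.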